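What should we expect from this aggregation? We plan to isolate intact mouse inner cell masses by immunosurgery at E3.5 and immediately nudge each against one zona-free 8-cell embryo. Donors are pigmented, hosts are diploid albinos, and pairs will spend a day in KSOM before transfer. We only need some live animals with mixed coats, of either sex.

Best answer: People often fret about unsexed partners skewing the sex ratio, but either sex suits you.

A subtler issue with any graft that needs enclosing is whether it has a side that resists being covered. By E4.5, an inner cell mass does. Its primitive endoderm must be placed against the host, or it stays outside and the embryo fails before term, probably because trophectoderm cannot spread over another polarised epithelium.

That requires a sorted endoderm layer, and your E3.5 donors have yet to form one. At this stage they need no orienting and can give live chimaeras. Join them whichever way they lie, culture and transfer as planned, and expect some pups with patched coats.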